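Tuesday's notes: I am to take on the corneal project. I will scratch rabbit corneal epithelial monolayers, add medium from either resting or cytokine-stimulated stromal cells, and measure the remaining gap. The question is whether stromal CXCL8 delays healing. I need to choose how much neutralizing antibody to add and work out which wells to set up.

One generous dose could mislead me. In Swan-71 trophoblast scratches, paired CXCL8 and CCL2 antibodies rescue at a low dose, while double fails and slows controls, perhaps by removing chemokine the cells need. I don't know whether cornea behaves that way.

I will therefore run my intended dose and half of it in both media, with matched isotypes, and read before the control closes. My benchmark is resting-cell medium without antibody. If the full dose rescues less, or slows the control without rescuing, I will go lower before dismissing CXCL8.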